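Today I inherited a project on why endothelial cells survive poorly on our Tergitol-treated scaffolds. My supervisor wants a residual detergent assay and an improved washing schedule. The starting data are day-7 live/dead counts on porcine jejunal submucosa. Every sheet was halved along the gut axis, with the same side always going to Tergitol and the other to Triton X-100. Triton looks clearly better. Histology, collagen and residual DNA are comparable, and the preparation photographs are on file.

Most people would start by adding washes and measuring leftover Tergitol. That assumes the detergent caused the gap, which these counts cannot establish. The submucosa has a smooth region beside a wrinkled one, and our cut may have sent them into different baths. Endothelial viability after a week can be some forty points lower on wrinkled tissue, enough to hide a better detergent. Our routine quality checks would look the same either way.

Before doing any chemistry, I will work through these steps.

1. I will examine the photographs and any leftovers to see which texture each bath received.
2. On fresh sheets, I will remove the serosa and photograph both regions. I will label them by appearance, since I cannot rely on position relative to the mesentery.
3. I will cut along the boundary and record thickness and native DNA to support the labels. Wrinkled tissue should be thicker.
4. I will randomly assign pieces from each region of every pig to both detergents.
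5. I will follow the seeded cells for at least seven days, because the leader on day 1 may fall behind.
6. For each pig, I will subtract Triton viability from Tergitol viability within each region. I will report each region's mean difference and confidence interval, counting pigs as replicates, and combine regions only if the differences agree.
7. I will check that the ranking holds across pigs and matches cell spreading or tube formation. Any mechanical tests will stay separate by region and direction.

The regional effect rests on little evidence and its cause is unknown, so I cannot subtract a standard allowance from the old counts. Comparing textures under one detergent will show its size here. If Tergitol still loses on matching tissue, the residue assay and washing work will have something real to explain.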